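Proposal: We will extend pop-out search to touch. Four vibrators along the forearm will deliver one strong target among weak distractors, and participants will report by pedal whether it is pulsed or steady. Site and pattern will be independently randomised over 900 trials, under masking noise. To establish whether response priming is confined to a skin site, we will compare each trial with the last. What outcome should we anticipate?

Review: The applicants would draw a boundary around an aftereffect from its earliest measurement. Such a boundary holds later only if the effect keeps its shape as it ages, which that measurement cannot show.

If touch resembles vision, they will find a pedal-repetition benefit at the same site and little at the others. They might then report that each site keeps a private record of responses, while overlooking transfer from earlier trials.

In visual search, priming that appears entirely position-specific after one trial can reach other positions after two or more. Support is slender and no mechanism is established, so for skin this is only a suspicion. To settle it, they should code about eight lags before removing errors and enter them in one mixed regression. They should test the different-site benefit at lag one, its average over a preregistered older window, and the contrast between them. I also ask that they record vibrator spacing, and use AIC to compare a benefit that declines along the arm with both a uniform benefit and a same-site-only benefit.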